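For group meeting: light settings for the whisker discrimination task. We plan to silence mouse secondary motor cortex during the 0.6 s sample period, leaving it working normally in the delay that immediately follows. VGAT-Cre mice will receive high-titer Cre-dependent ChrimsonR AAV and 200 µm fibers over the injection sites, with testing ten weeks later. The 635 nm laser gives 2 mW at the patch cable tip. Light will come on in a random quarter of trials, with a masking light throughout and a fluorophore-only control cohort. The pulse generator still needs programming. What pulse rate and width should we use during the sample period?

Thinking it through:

The usual starting point would be about 40 Hz throughout the sample period, but your harder requirement is prompt recovery. Two milliwatts through a 200 µm core gives roughly 60 mW/mm² before coupling losses. Heating should be small with brief red pulses, and the masking light and control cohort address visual cues. Neither tells you when cortex resumes working.

After ten weeks with a high-titer virus, I would expect heavy expression, so that light is probably far more than nearby interneurons need. ChrimsonR closes with a time constant of around 15 ms, and a large current can stay above spike threshold for several time constants. Each flash could therefore evoke a burst, and at 40 Hz the drive would become almost continuous, possibly blocking the most strongly expressing cells.

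Then there is the GABA those cells release. Sustained, synchronous firing can cause spillover and recruit GABA-B inhibition lasting hundreds of milliseconds, with rebound possible afterwards. The main risk is thus that a full train disturbs the delay and you attribute the deficit to the sample period. The same persistence should let sparse pulses maintain suppression, although I cannot tell exactly how sparse.

I would program 2 ms pulses at 10 Hz, giving five pulses from sample onset, with the last at 400 ms. That leaves about 200 ms for inhibition to decay. I am fairly confident that a light dose and early finish are the right direction, but the numbers are provisional. Before behavioural testing, record in a couple of awake mice at the same expression age, and adjust the train until pyramidal firing stays suppressed between pulses and recovers by delay onset.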